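Two layers in a tube, hexane over watery methanol, and the top one gets thrown out to remove fat. I read that ceramides partly leave with it while phospholipids stay, so the cleaned extract misstates their proportions. Keeping one side of a split changes the mixture whenever its components prefer different sides.

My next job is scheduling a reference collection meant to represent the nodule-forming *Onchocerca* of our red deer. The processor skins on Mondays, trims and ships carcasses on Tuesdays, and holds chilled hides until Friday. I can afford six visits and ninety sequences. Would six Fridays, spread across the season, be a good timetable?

By Friday I'd have just one layer left, with the carcass gone like the hexane. Anatomy does the sorting this time: *O. jakutensis* nodules stick to the hide, and *O. flexuosa* nodules generally stay in the back-muscle fascia. My collection could lack a common species and wrongly suggest that it doesn't occur here. A chemist can correct for losses with an added standard, but I have no such correction.

So I'll book Mondays. I'll pair each hide with its untrimmed carcass, search the inner hide, then work over the fascia from shoulder blades to sacrum and the thighs. The ninety sequences will cover worms from both surfaces, each labelled by animal, surface and body region.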